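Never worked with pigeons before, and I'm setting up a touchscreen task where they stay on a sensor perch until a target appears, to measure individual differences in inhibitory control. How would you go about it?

I'd pilot with four birds and make leaving the perch before the target your main measure. Use a low, broad platform on a load cell, since pigeons stand comfortably on flat surfaces, and log every departure and return. Check that the screen registers real pecks, for which infrared frames usually work well.

Keep birds at about 85 to 90% of free-feeding weight. Train them to eat from the hopper, autoshape target pecking with 2 to 3 seconds of grain, then require perching to produce the target. Start at 0.5 seconds and lengthen the hold after two sessions at 80% success. Early departures should end the trial with a 5 second timeout, but ignore sensor dropouts under about 150 ms so shuffling isn't punished. Allow one to two months.

For testing, give everyone the same unpredictable holds, perhaps 1 to 6 seconds, over ten sessions of about 60 trials. Aim for 30 or more birds, and retest a few weeks later to establish repeatability. Model departures against hold duration with mixed logistic regression, and track weight and response latency, since an unmotivated bird can look patient.

Film the pilot, because pigeons readily peck at anything predicting food. Place the screen beyond reach of the perch so they must step off to respond. If perching proves unreliable, a go/no-go pecking task is easier to train, though it measures withholding more than waiting.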